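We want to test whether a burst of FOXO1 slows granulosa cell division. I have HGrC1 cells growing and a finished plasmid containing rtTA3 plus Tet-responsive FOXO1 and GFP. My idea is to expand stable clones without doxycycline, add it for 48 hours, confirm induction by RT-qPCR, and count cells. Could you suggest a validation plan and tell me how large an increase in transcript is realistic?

You will probably see little increase, because FOXO1 is likely to be high before treatment. HGrC1 carries the activator tTA as part of its Tet-Off immortalization machinery. It occupies Tet operators when doxycycline is absent, and rtTA3 occupies them when it is present. You would be expanding clones with FOXO1 already on, even in tetracycline-free serum. There are reports of continuous expression from rtTA3 vectors in this line, although the weak drug response and possible growth effects rest on reasoning. Test them before making clones.

First, go through the derivation of your stock. Write down all added regulators and which promoters run the immortalizing genes.

Second, put a Tet-responsive reporter without rtTA into parental cells. Bright signal that doxycycline turns down indicates resident tTA. If you also use PCR, test parental material, as the primers may recognize rtTA3.

Third, try your full plasmid with and without doxycycline, harvesting at 0, 24 and 48 hours. Use these formulas:

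ΔCt = transgene Ct − reference Ct

Fold induction = 2^(untreated ΔCt − treated ΔCt)

Give most attention to untreated ΔCt and GFP, since a normalized plot hides the starting level. A ratio around one with ample transcript points to constitutive expression. With barely any transcript, it points to a delivery or activation failure.

Fourth, count parental cells grown with and without the drug. Doxycycline may turn off tTA-driven immortalizing genes, producing the very slowdown you would attribute to FOXO1.

Finally, match the design to the question. If tTA is active, a burst calls for cumate control, transient transfection or a host without tTA. If long-term overexpression would also answer your question, keep this plasmid and compare several clones with GFP-only controls taken through identical selection. In any timed design, accept a sample as uninduced only when its transgene level is a small fraction of the induced one.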